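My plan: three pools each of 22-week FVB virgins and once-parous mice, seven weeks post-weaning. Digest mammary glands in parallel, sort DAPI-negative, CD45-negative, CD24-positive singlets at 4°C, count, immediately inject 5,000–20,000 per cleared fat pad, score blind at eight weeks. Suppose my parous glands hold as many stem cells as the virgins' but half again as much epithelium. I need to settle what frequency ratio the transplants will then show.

The parous-to-virgin frequency ratio should be about 0.67. Transplants measure repopulating units per sorted epithelial cell, and the same number of stem cells among 1.5 times as many cells gives 1/1.5. For illustration, 1 in 5,000 in virgins would become 1 in 7,500 in parous mice, giving take rates of about 63% versus 49% at 5,000 cells and 98% versus 93% at 20,000. The lower doses will therefore carry most of the information, and the fitted ratio will scatter around two-thirds.

Could parous cells survive sorting less well and push the ratio lower? That would need a sizeable excess of cells that exclude DAPI but die soon afterwards. The apoptosis of involution is over well before seven weeks post-weaning, so both preparations come from resting glands of the same age. With parallel digestion, cold sorting and immediate injection, handling losses should be similar and cancel in the ratio.

I expect a frequency about one-third lower in parous mice, entirely from dilution, with stem cells per gland unchanged.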